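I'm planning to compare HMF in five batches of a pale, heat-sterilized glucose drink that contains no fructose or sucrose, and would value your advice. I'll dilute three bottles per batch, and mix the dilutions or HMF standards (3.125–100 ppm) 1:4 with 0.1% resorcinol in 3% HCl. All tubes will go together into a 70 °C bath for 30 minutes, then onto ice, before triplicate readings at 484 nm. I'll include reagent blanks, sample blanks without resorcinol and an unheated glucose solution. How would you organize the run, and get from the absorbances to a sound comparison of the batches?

I picture an HMF molecule entering the reagent. It reacts slowly on the bench, faster as the bath warms it, and slowly again on ice. In this fairly weak acid, it may well remain unreacted after 30 minutes, so I wonder whether that distorts the comparison. Even the top standard gives only about 0.16 mM HMF in the tube against roughly 7 mM resorcinol, with acid in greater excess still. Each molecule therefore has about the same chance of reacting whatever the HMF concentration. Incomplete conversion costs sensitivity, but standards sharing the same bath account for it. The diluted drink is unlikely to buffer away an appreciable share of that acid.

I also wonder whether its glucose neighbours become HMF during the incubation. Glucose dehydrates far more slowly than fructose, so I expect little at 70 °C, and the unheated solution checks this if it matches the drink's glucose concentration. Sterilization intermediates might contribute some colour, so I would confirm one batch by HPLC if absolute values are needed.

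I would go ahead with the design. I'd first find a dilution that puts the drinks comfortably within the standards, keeping it small if HMF is low. Then I'd add reagent quickly to identical capped tubes on ice, intersperse batches and standards, and heat and chill the rack together. I'd read promptly, avoiding condensation, and reread a standard at the end to check drift. I'd subtract the reagent blank from everything, and also subtract each sample's acid-containing, resorcinol-free blank, zeroed against acid alone. After fitting the linear range, I'd convert to ppm and multiply by the initial dilution only, since standards share the 1:4 step. Finally, I'd average the triplicates per bottle and compare batch means and spreads using the three bottle values, which should give a sound comparison.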